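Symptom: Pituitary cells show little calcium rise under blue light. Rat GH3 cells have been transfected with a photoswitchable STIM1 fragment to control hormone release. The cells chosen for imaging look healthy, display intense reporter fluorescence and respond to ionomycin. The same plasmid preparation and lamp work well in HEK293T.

Possible cause: Expression may be too high. Actuators that use the host's Orai can become less effective as they accumulate, even if dependable in HEK293T. This occurs in a β-cell line but is unconfirmed in pituitary cells.

Remedy: Image the full brightness range, including barely labeled and silent cells, and chart fixed-time (F − F0)/F0 against reporter signal. If dim cells do better, use less DNA or encode same-species Orai on the actuator's transcript. Added channel should largely even out responses across expression levels. Verify that bright cells now respond.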